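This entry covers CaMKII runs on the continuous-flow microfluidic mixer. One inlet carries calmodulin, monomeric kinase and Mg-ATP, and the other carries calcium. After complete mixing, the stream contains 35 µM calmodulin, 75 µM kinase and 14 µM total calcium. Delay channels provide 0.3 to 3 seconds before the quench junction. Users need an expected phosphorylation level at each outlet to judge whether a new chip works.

The customary estimate takes fully loaded calmodulin from an equilibrium binding curve, which can overpredict phosphorylation a hundredfold or more and make a good chip look faulty. Letting only that form bind kinase pulls the estimate down just severalfold.

1. Convert channel volume to time by dividing by total flow, and conserve calcium, because each portion of fluid receives one finite dose.
2. Integrate mass-action equations for zero, one or two ions on each lobe, both free and kinase-bound. This matters most, because the quickly emptying N-lobe and slowly filling C-lobe are probably rarely full together.
3. Match the fold changes in calcium and kinase affinity around each binding cycle to respect thermodynamics. Set rates from dissociation traces.
4. Let bound subunits pair and react at about 1 per second with four ions, or 10 to 20 times slower with one full lobe, because partial loading gives weak activity.
5. Vary uncertain constants, particularly pairing affinity, to obtain an expected range.
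6. Confirm that fully loaded species total at most 3.5 µM, since each needs four ions.
7. Check against a trusted mixer before rejecting a chip, because these estimates are not experimentally validated.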